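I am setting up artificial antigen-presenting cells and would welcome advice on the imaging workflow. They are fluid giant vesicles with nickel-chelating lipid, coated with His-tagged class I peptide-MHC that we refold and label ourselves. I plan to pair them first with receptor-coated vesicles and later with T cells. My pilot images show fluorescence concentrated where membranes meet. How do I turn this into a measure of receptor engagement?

Your most important sample is the peptide-MHC with no receptor present. Protein prepared this way can make vesicles adhere and accumulate between them, perhaps because membranes align and concentrate molecules enough for weak interactions to cooperate. A bright contact can therefore appear even when the receptor is inactive.

1. Image every protein separately at its intended loading, whether or not it is known to bind itself. Start with 1.25–2.5 pmol protein per roughly 1.6 µg lipid in 200 µl for 30 minutes, using POPC with 2 mol% Ni-NTA lipid.
2. Run CD2 or CD58 alone as a negative control, since neither should accumulate. Mix CD2 vesicles with CD58 vesicles as a positive control.
3. From background-subtracted means, compute R = I(contact) / [I(free A) + I(free B)], where A and B are the touching vesicles. Overlap alone gives 1, and a lipid dye should stay near that. Average at least three preparations. The value for peptide-MHC alone is your self-binding baseline.
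4. Give ligand and receptor vesicles different labels, using a lipid dye if necessary. Keep ligand–ligand contacts out of the ligand–receptor average.
5. Record any patches before T cells go in, and dilute the vesicles if you need even coats. Divide the intensity at a cell contact by that one vesicle's free-membrane intensity, avoiding places where it touches other vesicles.
6. Confirm recognition with a weaker peptide on the same MHC and a cellular response such as ZAP70 recruitment. A batch that binds itself can still report affinity, so that alone is no reason to discard it.

The evidence comes from a single laboratory, and refolding, dye or aggregates could be responsible. If you need the cause, compare freshly size-excluded and mostly unlabeled protein, and vary the density. Do not assume the same behavior for class II MHC, other anchors, sparse coats or living cell membranes.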